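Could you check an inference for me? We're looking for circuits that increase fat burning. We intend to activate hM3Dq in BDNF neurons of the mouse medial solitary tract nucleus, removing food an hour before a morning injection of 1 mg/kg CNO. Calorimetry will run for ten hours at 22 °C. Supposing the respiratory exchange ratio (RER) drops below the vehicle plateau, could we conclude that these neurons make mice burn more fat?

You would be reading a proportion during an intervention powerful enough to change the total. When a system is forced into a general slowdown, one component's share can rise while its absolute amount stays level or even shrinks.

RER reports fat's share of the fuel, and the total is energy expenditure. At 1 mg/kg, activating these neurons can lower expenditure and cool the mouse, probably by tipping it towards torpor, in which fat is the main fuel. You could therefore announce a fat-burning circuit from animals that burn no extra fat. Removing food deals with differences in eating during the test, but leaves this possibility open.

So that result would support only a shift towards fat, with torpor-like suppression not excluded. For the amount, calculate fat oxidation in mg/h as 1.67 × (VO2 − VCO2), with both gases in ml/h.

For a specific effect on fuel use, you also need gentler activation. Run vehicle, 0.03, 0.1, 0.3 and 1 mg/kg, measuring body temperature beforehand and after 2 and 24 hours. Plot expenditure by the hour, because a two-hour dip can disappear in your ten-hour mean. Then repeat the food-removal test at the lowest dose that lowers RER while leaving expenditure and temperature intact, likely near 0.03 mg/kg, and draw your conclusion from that.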